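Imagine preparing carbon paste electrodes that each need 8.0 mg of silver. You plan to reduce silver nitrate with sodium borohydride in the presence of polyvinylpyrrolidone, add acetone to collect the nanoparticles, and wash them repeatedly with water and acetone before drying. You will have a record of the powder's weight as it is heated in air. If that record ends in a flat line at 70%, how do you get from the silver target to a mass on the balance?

Most people would call the lost 30% polymer and weigh 8.0/0.70, or about 11.4 mg. That works only if silver is the sole survivor of heating.

Follow the ingredients instead. Silver nitrate supplies the metal, the polymer coats it, and borohydride turns into sodium borate. In this preparation the borate remains after washing, probably because the acetone in each wash brings it down with the particles.

Let s, p, w and b be the mass fractions of silver, polymer, water and water-free borate. Before heating,

s + p + w + b = 1.

Heat removes polymer and water, including water in the salt crystals, leaving

R = s + b.

Thus R = 0.70 is an upper bound on s. A dose based on R delivers only s/(s + b) of the intended silver, and a flat line reveals nothing about that ratio. The gap matters, since the salt can be something like a quarter of the crystalline material by weight in these powders. That figure is too approximate to transfer between batches, so find s as follows.

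1. Look for the salt by X-ray diffraction. Use Cu Kα radiation, 4–90° 2θ, 0.02° steps and 3.35 s counting time. Match peaks below silver's first reflection, near 38°, against the sodium borates tincalconite and borax.

2. If they match, begin by trying water-only washing through centrifugation, dialysis or ultrafiltration. Complete removal is not assured, so repeat the scan and watch for particles being lost or aggregating.

3. Even with a clean scan, digest a weighed mass m of the final powder in nitric acid, because diffraction cannot account for polymer or noncrystalline salt.

4. Dilute to volume V and measure the silver concentration C by plasma emission or atomic absorption spectroscopy. This gives s = CV/m, whatever b is.

Put 8.0 mg/s of powder into each electrode.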